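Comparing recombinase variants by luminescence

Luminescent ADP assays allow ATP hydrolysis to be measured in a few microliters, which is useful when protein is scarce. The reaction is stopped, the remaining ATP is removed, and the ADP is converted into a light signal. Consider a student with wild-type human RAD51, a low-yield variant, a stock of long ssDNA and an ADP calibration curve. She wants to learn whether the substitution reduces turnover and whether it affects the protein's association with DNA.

The decisive choice is the ratio of DNA to protein. Although activators are customarily supplied in excess, ssDNA stimulates RAD51 best near three nucleotides per protomer and less effectively thereafter. An excess can make wild type resemble an enzyme roughly half as active.

The student should therefore compare 3 μM protein near 9 μM nucleotides, with 1 mM ATP. Because the optimum may vary with conditions, she should also measure each protein across ratios from 0 to 30. Peak height compares turnover, whereas a peak displaced toward more DNA suggests impaired binding or filament assembly.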